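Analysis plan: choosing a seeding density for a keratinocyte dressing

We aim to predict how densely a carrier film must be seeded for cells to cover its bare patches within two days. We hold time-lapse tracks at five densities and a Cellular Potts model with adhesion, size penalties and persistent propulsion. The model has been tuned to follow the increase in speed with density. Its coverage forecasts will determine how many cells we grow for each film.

Forecasting will wait until the speed increase is shown to hold in intact simulated cells. Size penalties allow propelled cells to fragment and cross one another, so a well-fitted curve could exaggerate the benefit of heavy seeding.

1. We will inspect dense runs coloured by cell and plot the proportion of disconnected cells at each density, accounting for periodic edges.
2. As the primary test, we will repeat all five densities with connectivity enforced and other settings fixed. The bias has no established size and may reverse the slope.
3. We will verify realistic single-cell movement under the constraint, recalibrate where required, and repeat across credible propulsion and adhesion values.
4. After equilibration, we will sample unit headings e every 50 Monte Carlo steps and fit ⟨e(t)·e(t+τ)⟩ to φ·exp(−τ/τp) at positive lags. Both speed and persistence time τp must follow the experimental trends.

If the increase disappears together with fragmentation, the existing calibration will be withdrawn and the model revised from microscopy. Only a version that passes will be used to recommend a seeding density.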